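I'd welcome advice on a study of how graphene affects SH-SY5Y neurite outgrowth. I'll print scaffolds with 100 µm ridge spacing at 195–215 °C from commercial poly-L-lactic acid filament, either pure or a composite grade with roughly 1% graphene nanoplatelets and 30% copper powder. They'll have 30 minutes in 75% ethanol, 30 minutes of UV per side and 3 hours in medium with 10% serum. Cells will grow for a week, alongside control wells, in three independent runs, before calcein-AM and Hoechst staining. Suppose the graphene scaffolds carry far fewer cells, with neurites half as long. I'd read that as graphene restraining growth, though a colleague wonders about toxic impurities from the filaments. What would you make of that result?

The two filaments differ in more than graphene, since the composite contains about thirty times as much copper. Trace impurities would have to be both potent and concentrated in the composite to explain the result, and healthy growth on pure polymer would largely clear the base material and printer. The declared filler is a much stronger suspect.

Copper particles at or near the printed surface corrode in oxygenated medium, helped by chloride, amino acids and serum proteins. Roughly tens to hundreds of micromolar copper can injure SH-SY5Y cells. A 100 mg scaffold would hold 30 mg, and dissolving just 0.1% of that into 1 mL gives about 470 µM. Polymer encapsulation slows release, but ethanol, UV and a three-hour soak will not remove a reservoir that keeps leaching all week.

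Fewer cells with shorter neurites would therefore most likely reflect copper toxicity, and could not be attributed to graphene. The graphene question needs a copper-free composite compared with the same base polymer, printed identically. To confirm the cause, measure copper in scaffold-conditioned medium and apply that medium to cells on ordinary plastic, alongside a matched copper salt dose.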